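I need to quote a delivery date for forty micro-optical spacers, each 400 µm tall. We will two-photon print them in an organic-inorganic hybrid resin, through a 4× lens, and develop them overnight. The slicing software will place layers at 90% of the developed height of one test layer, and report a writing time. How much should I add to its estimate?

No fixed margin is safe while the estimate treats touching parts as fused. Light-cured shapes are probably weakest at their limits, so a stack joined only there can fail in developer.

Here that would mean remaking the batch with many more layers. With methacrylated lactide-caprolactone at this magnification, usable spacing is roughly a fifth of the single-layer prediction, and higher power or slower writing cannot make up for it. I can only suspect the same of our hybrid, but my quote could be several times too short.

I will first develop some 400 µm blocks, with spacings running from the software's value to below a tenth of it, at several powers and speeds. Side images should reveal the widest spacing that reliably preserves shape and height. At that spacing I will take the fastest scan that still gives good blocks, time one spacer, and base the date on that.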